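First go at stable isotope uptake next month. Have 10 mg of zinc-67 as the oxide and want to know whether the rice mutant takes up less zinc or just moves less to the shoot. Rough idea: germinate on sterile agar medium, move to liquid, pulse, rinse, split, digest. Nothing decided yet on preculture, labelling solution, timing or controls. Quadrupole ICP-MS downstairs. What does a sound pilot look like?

Use a short pulse to measure uptake and a pulse followed by a chase to measure transfer to the shoot.

1. Dissolve the oxide in a little dilute trace-grade nitric acid and make a 10 mM stock. Check the certificate: 10 mg is about 150 µmol if it means zinc, or 120 µmol if oxide. Either is ample.

2. Germinate on plain agar, since MS preloads seedlings with zinc. Grow for two weeks in Yoshida or Kimura B solution at pH 5.5 with about 0.2 µM zinc, renewed every three days. Use acid-washed plastic and avoid rubber.

3. Rinse roots, then label in 1 µM zinc-67, 0.5 mM calcium chloride and 2 mM MES at pH 5.7. Omit EDTA, including iron EDTA, because it changes free zinc. Allow 250 mL per plant and sample before and after, aiming for under 10% depletion.

4. Pulse for one hour in mid-morning. Harvest one set immediately and others after 6 and 24 hours in unlabelled nutrient solution, with four plants per genotype each time.

5. Include four per genotype pulsed ice-cold to approximate surface binding, and three unlabelled for baseline ratios. That totals 38 plants and 76 digests.

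6. Desorb roots in ice-cold 5 mM calcium chloride, twice for ten minutes, then rinse. Before a chase, wash at growth temperature instead. Split consistently, keeping the zinc-rich stem base with the roots, then dry, weigh and digest in nitric acid alongside blanks and reference material.

7. Measure masses 66, 67 and 68 in helium mode, monitoring barium for doubly charged interference and correcting mass bias with natural zinc. Tracer is approximately zinc-67 minus 0.146 times zinc-66, in moles.

Less whole-plant tracer per gram of root after the pulse indicates reduced uptake. A smaller shoot share after the chase indicates reduced translocation, and you may find both. Run a few spare wild types first, and lengthen the pulse to three hours if enrichment is weak.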